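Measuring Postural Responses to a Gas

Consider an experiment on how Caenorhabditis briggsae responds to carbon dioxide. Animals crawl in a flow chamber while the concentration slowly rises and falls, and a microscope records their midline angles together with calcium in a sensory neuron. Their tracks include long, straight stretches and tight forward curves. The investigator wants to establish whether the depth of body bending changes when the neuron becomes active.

The mixture of straight and curving tracks shows that two kinds of bending are present: a propulsive wave and the deformations that steer it. Their amplitudes tend to vary inversely. Adding up absolute angles can therefore conceal an exchange between them, while signed means and phase statistics may overlook changes with no consistent direction or timing in the stroke.

The remedy is to rebuild each posture in two parts. Obtain principal components (eigenworms) from wild-type angle vectors covering both travel and turning, and hold them fixed across gas conditions. The projection of a posture θ onto the leading pair gives the wave, u = (θ·e₁)e₁ + (θ·e₂)e₂. The entire remainder, θ − u, represents turning. The amplitude of each part is the sum of its absolute angles.

Align both amplitudes to calcium peaks during forward movement, and compare their averages over one to two seconds before and after, lengthening the windows for slow transients. Calculate total bending directly from θ, because the two amplitudes do not generally add up to it.

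Support for this approach is narrow and comes from C. elegans. In another species, verify that four components explain roughly 85% or more of the variance, that wave frequency follows speed, and that the remainder grows on curved paths.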